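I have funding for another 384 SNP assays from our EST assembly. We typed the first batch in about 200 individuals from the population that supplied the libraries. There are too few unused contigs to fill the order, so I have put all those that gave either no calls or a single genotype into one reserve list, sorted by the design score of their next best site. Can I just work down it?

Split that reserve by why each contig gave no marker. Promote those with no calls to the same rank as unused contigs, placing new oligos clear of the old ones, because the trouble was probably confined to that spot. Take contigs with a single genotype only if slots remain. Their other predictions may come from the same misleading reads, which design scores cannot detect, so expect about a third fewer markers per assay. This figure is not well established. Keep the labels and compare yields when your genotypes arrive.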